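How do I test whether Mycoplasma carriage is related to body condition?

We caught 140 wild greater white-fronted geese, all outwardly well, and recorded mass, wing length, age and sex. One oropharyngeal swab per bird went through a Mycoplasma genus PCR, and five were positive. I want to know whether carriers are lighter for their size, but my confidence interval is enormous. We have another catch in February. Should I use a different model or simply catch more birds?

Fix the carrier variable first, because many of your 135 "non-carriers" are probably carriers. Mycoplasmas in geese favour the cloaca and reproductive tract, even in thriving wild flocks. Cloacal positivity can be around three in four where throat positivity is only a few percent. With perhaps nine tenths of carriers placed in the wrong group, neither another model nor more throat swabs will answer your question.

For February, do the following.

1. Sample the cloaca. Gently pass a sterile synthetic swab 1–2 cm through the vent and roll it on the lining, since faeces alone are not the target.
2. Follow customary storage practice by chilling it in PCR-compatible medium and freezing it the same day at −20 °C or colder.
3. Define carriage with a genus-specific 16S rRNA PCR. Add an internal amplification control, and treat inhibited reactions as unresolved.
4. Run species assays on positives, with M. anserisalpingitidis ahead of M. anseris, M. anatis and M. cloacale.
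5. Sequence the 16S amplicon when none matches. A sizeable minority may hold unnamed mycoplasmas, so do not recode them as negative.
6. Verify a subset of M. anserisalpingitidis calls by sequencing part of rpoB.

Tabulate positives over birds tested for each host species and site. Then regress mass on cloacal status, wing length, age and sex. Leave the earlier birds out of that model, as their cloacal status is unknown. Even a clear association would not show that the bacteria cause weight loss.

Support for the site difference is limited and largely from hunted birds in one region, so allow for quite different rates when planning numbers. If your licence permits, take both swabs from some geese and compare the counts positive at just one site. That will also indicate how much your first catch missed.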